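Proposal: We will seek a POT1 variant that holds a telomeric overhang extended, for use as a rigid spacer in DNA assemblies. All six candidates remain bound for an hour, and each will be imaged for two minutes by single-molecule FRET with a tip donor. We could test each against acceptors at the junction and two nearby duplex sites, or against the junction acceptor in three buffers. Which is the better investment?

Review: Dissociation would be the usual objection, but these complexes far outlast the recordings.

My concern is that candidates win by producing no signal at one location. Such a test rewards both those that stay still and those that move somewhere poorly monitored.

A variant that swings the tip toward the duplex interior, as ordinary POT1 allows, could therefore look stiffer than it is. You might select a hinge as your spacer, and changing buffers would leave the blind spot in place.

Fund the first option. A tip that reads low against the junction may still be looping, and an acceptor a few base pairs away can show much larger excursions. Put the internal labels about four and eight base pairs in, establish bare and bound baselines for each, and inspect hundreds of traces at 100 ms or faster. Advance only variants that remain quiet at all three positions.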